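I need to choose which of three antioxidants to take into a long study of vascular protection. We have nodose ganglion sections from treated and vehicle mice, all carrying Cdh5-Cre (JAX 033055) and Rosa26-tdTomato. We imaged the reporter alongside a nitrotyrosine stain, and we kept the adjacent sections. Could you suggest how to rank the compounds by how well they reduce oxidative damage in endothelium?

Most people would measure nitrotyrosine inside a tdTomato mask, but that could select the compound that best protects neurons. This driver also recombines in nearly all nodose and dorsal root ganglion neurons, probably through fleeting embryonic expression, so their large bodies may dominate the mask.

Stain adjacent sections for NeuN, CD31 and nitrotyrosine. Since evidence across reporters is thin, count red neurons in several untreated adults, using reporter-negative littermates for background. Measure damage only within CD31-positive tubes, average per mouse, and rank the compounds by their reduction relative to vehicle.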